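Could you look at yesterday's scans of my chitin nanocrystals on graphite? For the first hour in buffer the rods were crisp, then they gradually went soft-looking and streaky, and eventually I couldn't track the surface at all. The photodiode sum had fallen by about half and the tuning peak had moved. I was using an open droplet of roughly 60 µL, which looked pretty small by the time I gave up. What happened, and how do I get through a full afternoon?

Going by your description, the droplet was evaporating. As it shrank, the meniscus disturbed the laser path and the liquid loading around the cantilever, explaining both the falling sum and the shifted peak. The buffer also became more concentrated. A bubble could do something similar, usually more abruptly, while tip fouling alone wouldn't halve the sum.

For a full afternoon:

- Use a closed cell or evaporation cover if available. Otherwise, start with 100 to 150 µL if your holder safely takes it, and add a cover with damp tissue inside, clear of the scanner and electronics.
- Every 20 to 30 minutes, withdraw and restore the volume with room temperature ultrapure water, starting with 10 to 20 µL. Topping up with buffer accumulates salt.
- Degas the buffer, let it reach room temperature and prewet the cantilever to avoid bubbles.
- Allow 15 to 20 minutes for settling, then record the sum. If it drops by 10%, check the liquid and retune.

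Rinse the holder and start with a fresh probe and sample, since dried salt lingers. If the sum falls again and refilling restores it, evaporation is confirmed. If it stays low with a full droplet, look for a bubble, rewet and realign the laser. Yesterday's crisp early scans should be usable, but leave out the soft ones.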